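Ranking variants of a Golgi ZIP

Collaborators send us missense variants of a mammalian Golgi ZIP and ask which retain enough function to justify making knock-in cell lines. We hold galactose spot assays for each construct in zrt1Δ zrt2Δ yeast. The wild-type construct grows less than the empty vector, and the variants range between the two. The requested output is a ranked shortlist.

1. Hold the ranking until the wild-type defect is explained. Active transport may overload the cytosol even in this host, so the healthiest variants could be the least functional.
2. Spot wild type and vector on galactose with and without 20 µM TPEN, a cell-permeable chelator. Use less if the vector struggles. This step matters most, because zinc removal should not relieve expression burden.
3. Accept rescue only if the wild-type construct itself grows better. Suppressing the vector also shrinks the difference.
4. Treat 3 mM ZnCl₂ as an optional check. Extra sickness alone could be unrelated stress, while recovery suggests Golgi depletion.
5. Look for decreases in ZRT1 promoter-luciferase and alkaline phosphatase activity, which indirectly indicate cytosolic gain and secretory loss.
6. If wild type is rescued, test the variants likewise and provisionally rank their TPEN-reversible defects. Check protein levels, since absent protein also permits good growth. If neither treatment has an effect, do not rank by growth.
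7. Include zinc add-back and a transport-dead control, because TPEN binds other metals and this pattern is known from only one ZIP.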